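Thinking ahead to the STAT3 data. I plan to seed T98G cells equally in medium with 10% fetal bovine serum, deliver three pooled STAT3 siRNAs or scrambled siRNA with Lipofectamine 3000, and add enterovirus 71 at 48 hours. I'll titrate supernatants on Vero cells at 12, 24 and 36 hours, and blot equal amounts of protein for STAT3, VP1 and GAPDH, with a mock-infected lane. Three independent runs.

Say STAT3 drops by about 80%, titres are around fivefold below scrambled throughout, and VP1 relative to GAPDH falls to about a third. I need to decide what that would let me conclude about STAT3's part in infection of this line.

My first thought is that STAT3 supports growth and survival in glioma cells, so equal seeding need not mean equal numbers of healthy cells 48 hours later. Could that explain the titres? Cell number alone would require about 80% fewer cells, which would be obvious down the microscope and is much more than I would expect from two days of partial knockdown in 10% serum. It also would not explain the blot. With equal protein loaded, VP1 at a third relative to GAPDH means less viral protein per amount of surviving cell material. Fewer cells given the same inoculum would, if anything, each receive more virus.

Cells could be present but sick, although I would expect progressive deterioration to widen the gap between 12 and 36 hours, and here it stays steady. Modestly slower growth might contribute to the difference between fivefold and threefold, but these assays are too imprecise for me to interpret that remainder. A viable cell count at infection would put a number on it.

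I also wonder about off-target effects. The scrambled control covers the lipid and general RNA exposure, but not silencing specific to these sequences. Pooling three siRNAs lowers each one's dose, and an unintended target would have to account for most of a fivefold effect. That is possible, but less likely than the confirmed loss of STAT3 being responsible. Agreement between individual siRNAs, or rescue with resistant STAT3, would secure the attribution.

I would conclude that STAT3 supports productive enterovirus 71 infection in T98G cells, with knockdown reducing viral protein about threefold and infectious yield about fivefold, beyond what cell loss plausibly explains. I would not call it essential or assign it a step, since effects on entry, translation, replication or antiviral responses could all give this result.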